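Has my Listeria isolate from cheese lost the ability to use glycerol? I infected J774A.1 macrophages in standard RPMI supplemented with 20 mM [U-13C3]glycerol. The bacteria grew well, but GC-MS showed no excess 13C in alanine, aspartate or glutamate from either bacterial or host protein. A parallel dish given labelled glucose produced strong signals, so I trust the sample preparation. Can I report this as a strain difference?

You cannot tell yet, because the blank host fraction points to failed tracer delivery. Standard RPMI has 11 mM glucose, and in this system even 2.5 mM can wipe out labelling from glycerol without any sign of poor health. Your labelled-glucose dish does not show that glycerol got in.

Repeat the infection alongside a reference wild type. Expand the macrophages with glucose, then wash them at infection and give glucose-free RPMI plus 20 mM labelled glycerol and 2 mM glutamine. Any later medium, including gentamicin medium, must also lack glucose. Stop at about six hours, since extended deprivation damages the cells. Keep a glucose-fed infection for viability and bacterial counts, and give it tracer too, as the glucose effect is only sparsely documented.

Expect around ten percent excess in wild-type alanine and a percent or two in host amino acids. Look especially for triply labelled aspartate, which Listeria makes itself. If the host and reference become labelled while your isolate does not, a strain difference is plausible.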